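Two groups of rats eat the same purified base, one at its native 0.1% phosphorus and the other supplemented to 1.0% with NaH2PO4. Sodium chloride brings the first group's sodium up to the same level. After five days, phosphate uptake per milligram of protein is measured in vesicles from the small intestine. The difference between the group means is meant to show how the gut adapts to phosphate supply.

That difference reflects everything the supplement changes. An extra 9 g of phosphorus per kilogram, divided by 31 g/mol, is about 290 mmol of phosphate. At blood pH, roughly four fifths of dihydrogen phosphate gives up a proton, yielding about 230 mmol of acid. The groups therefore differ in phosphate, sodium and acidity, and NaCl cancels only sodium.

To cancel the difference in food pH, supply phosphate in the proportions it adopts at the target pH. Since dibasic/monobasic = 10^(pH − pKa), the dibasic fraction is 1/(1 + 10^(pKa − pH)). Taking pKa as 7 and pH as 7.2 gives 0.61, or about 31 g K2HPO4 and 13.5 g NaH2PO4 per kilogram, both anhydrous.

Other ingredients also buffer, so adjust both finished diets until identical water slurries read alike. Balance the new potassium and the sodium, and check blood bicarbonate and urine pH.

The uptake increase associated with acidic diets has not recurred with matched ones, but evidence is limited and inconsistent across labs. Test it by feeding low, acidic high and matched high diets concurrently. Only a rise with both high diets supports phosphate.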